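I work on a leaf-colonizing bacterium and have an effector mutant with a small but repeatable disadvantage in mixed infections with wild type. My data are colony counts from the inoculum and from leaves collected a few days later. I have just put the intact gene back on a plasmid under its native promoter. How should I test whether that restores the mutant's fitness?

Follow the infection well into the population plateau. Rescue from a plasmid can emerge much later than the defect, so your usual harvest could give a false negative.

Use a wild-type growth curve to locate rapid growth, plateau onset and the late, symptomatic plateau. Inoculate plants for all three, naming the last as primary in advance. Days 4, 7 and 14 suit Pseudomonas syringae in bean at 5 × 10⁴ CFU/ml, but the evidence is narrow and your system needs its own time course.

Mix each strain, mutant and complemented, equally with wild type. Collect at least three replicates per mixture per harvest in each of three experiments. Include an empty-vector control and measure plasmid retention.

Divide each leaf's test/wild-type ratio by the inoculum ratio, then take logs. Rescue requires the complemented value to significantly exceed the mutant's that day. It is partial if still below zero, and consistent with full rescue if indistinguishable from zero. Give confidence intervals.

The mutant must still be attenuated at that harvest. If its defect is transient, test while it lasts.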